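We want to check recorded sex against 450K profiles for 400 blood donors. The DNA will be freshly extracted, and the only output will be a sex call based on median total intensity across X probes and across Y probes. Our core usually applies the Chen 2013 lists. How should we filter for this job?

Degraded DNA can blur intensity calls, but that is unlikely with fresh blood extracts. More relevant is that you'd be using a general filter on chromosomes it might not cover, in which case faulty measurements slip through unmarked. Indeed, Chen's polymorphic list omits X and Y, probably reflecting its reference version. Site-by-site work calls for per-chromosome counts and a newer annotation, which removes around 150–180 X probes at frequencies above 1%.

Those probes will remain in your data, but they can barely move a median of roughly 11,000, and scattered variants cannot erase the contrast between having a Y and lacking one. Use the core's usual filters, plot the two medians against each other, and compare the clusters with your records.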